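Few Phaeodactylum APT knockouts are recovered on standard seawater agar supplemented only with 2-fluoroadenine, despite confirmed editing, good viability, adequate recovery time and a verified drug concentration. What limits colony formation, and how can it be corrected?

The likeliest limit is the missing adenine supplement. Use 10 µM 2-FA with 5 mg/L adenine, added to cooled agar, which substantially improves recovery of freshly edited cells while keeping selection effective. The knockouts still make purines de novo, so they are not auxotrophs. Adenine may limit residual 2-FA toxicity, but the mechanism is unknown. This dose inhibits wild type, which is no reason to omit it from selection plates, but keep it out of routine cultures.

If your seawater agar is literally unenriched, correct that too, as nitrogen and phosphate will limit growth regardless of genotype. Use full f/2 nutrients, trace metals and vitamins in half-strength seawater with 1% agar.

The other likely limit is that confirmed editing overstates the number of resistant cells. Both alleles must be inactivated, so heterozygotes and cells with functional in-frame edits will still die. Two guides against essential coding sequence should improve the yield.

The gain from adenine may vary, so split one fresh transformation equally between 2-FA plates with and without it, and compare confirmed knockouts per cell plated. A guide-free control should stay clear on both. To check the base medium, plate about 200 cells of a purified knockout on your present agar and on f/2 agar, each with no drug and with 2-FA plus adenine. Score after three to four weeks. Improvement with f/2 indicates starvation. If this clone plates well but transformations still yield little with adenine, suspect too few biallelic knockouts or crowding by dying cells, and spread the next transformation over more plates. If plating remains poor, enrich in liquid f/2 with 2-FA, then isolate colonies without the drug.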